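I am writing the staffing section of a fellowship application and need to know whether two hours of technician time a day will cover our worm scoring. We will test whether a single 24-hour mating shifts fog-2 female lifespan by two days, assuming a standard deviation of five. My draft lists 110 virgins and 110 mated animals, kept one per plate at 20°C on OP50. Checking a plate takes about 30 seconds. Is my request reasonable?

What stands out is that your animals make no sperm of their own, yet your numbers assume the small losses of ordinary hermaphrodites. Left unmated, more than half of such females can rupture at the vulva, although very few dry out on the wall. A day with males almost ends rupture, but roughly half then succumb to internally hatched offspring. Your staffing has to cover a cohort in which only 40–45% die of old age.

Start with the deaths required. At 80% power and two-sided 5% significance, 16 × (5/2)² gives 100 per group. Your draft would probably deliver fewer than 50.

Next, divide by retention. Using 0.40 gives 250 per group, and a cautious 0.33 gives about 300. This step accounts for most of the extra labor.

Then allow for females that fail to mate. If you provisionally assume that seven in ten succeed, you must set up about 360 to obtain 250.

Now convert animals to hours. Scoring 500 plates takes a little over four hours daily, and about five while the failed matings are still on the bench. Request five hours a day at the peak, with transfers costed on top. The load will fall as animals die.

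Also budget for a pilot that runs until the last worm dies, since a short one may miss late ruptures. The evidence for these rates is thin and laboratories disagree, so use your own figures to revise the cohort. Agree beforehand that rupture means intestine extruded through the vulva, and have the technician log the date and reason for each loss.

Finally, promise a table of exclusions by reason and group, because the groups can lose equal numbers of quite different animals. Describe the retained lifespans as conditional on avoiding rupture and hatching. Censoring those events may introduce bias too, so include a second comparison that treats both as deaths.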